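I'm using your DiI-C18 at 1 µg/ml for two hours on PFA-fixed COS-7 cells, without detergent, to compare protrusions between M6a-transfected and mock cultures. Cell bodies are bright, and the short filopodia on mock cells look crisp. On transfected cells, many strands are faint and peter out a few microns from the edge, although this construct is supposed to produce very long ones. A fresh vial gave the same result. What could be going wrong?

The likeliest problem is that the dye hasn't filled the long strands. M6a induces very thin membrane tubules that DiI-C18 can label poorly even when ordinary filopodia look crisp, so identical staining underestimates number and length mainly in your transfected group. The dye may partition poorly into these membranes, though the cause is uncertain, and a fresh vial wouldn't help.

The quickest check is to trace the same cells in DiI and the M6a fluorescent tag, if it has one. Otherwise, immunostain a surface epitope after fixation, since antibody can collapse live tubules. Strands that continue beyond the DiI confirm a labelling problem. DIC barely shows these tubules, and phalloidin misses their actin-poor ends.

The second possibility is that the strands are labelled but too thin to detect at settings chosen for the cell body, or that they rise out of focus. Take a short z-stack with a high-NA objective and let the body saturate. If the tips appear, use those settings throughout.

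Third, long strands may be breaking during fixation or washing, which usually gives abrupt ends, beads or detached fragments rather than gradual fading. Use warm 4% PFA with 0.1% glutaraldehyde, exchange solutions gently, and never let the coverslip drain dry. Compare tag counts and lengths live and fixed in both groups, and measure live if either falls.

For the actual comparison, I'd trace tagged M6a, replacing mock with the same tag on a surface membrane protein that doesn't induce tubules. If you need a shared stain, NBD-C6-sphingomyelin fills the tubules more completely. Fix in 4% PFA for 30 to 60 minutes, stain at 5 µM in PBS for one to three hours at room temperature, and rinse gently without detergent. NBD overlaps GFP, so use red-tagged constructs. Far-red wheat germ agglutinin at 5 µg/ml for ten minutes or cotransfected GFP-CAAX (another colour if M6a is green) may also work. Check any shared label against the tag, especially on the longest strands.

If you want to keep DiI, leave a washed coverslip in PBS in the dark at room temperature and reimage after 24 and 48 hours to see whether it spreads further. You can try 2 to 5 µg/ml, diluted just before use, but neither more time nor more dye is sure to help. Image in PBS, since detergent and many mountants extract or redistribute DiI. Don't use counts or lengths from the current images.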